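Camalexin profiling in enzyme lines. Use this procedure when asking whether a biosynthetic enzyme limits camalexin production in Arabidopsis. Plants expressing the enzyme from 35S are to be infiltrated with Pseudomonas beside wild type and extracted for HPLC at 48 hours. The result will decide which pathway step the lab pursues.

1. Reserve at least three infected and three mock plants per genotype. Infection can leave 35S output lower, similar or higher, and labs' results conflict, so test yours.
2. Sample at 14 to 20 hours and at extraction, because camalexin accumulates over time.
3. Immunoblot for the enzyme itself, relative to total protein, since induced native enzyme could close the gap.
4. Interpret unchanged camalexin only if the line clearly has more enzyme than infected wild type. Otherwise, keep that step under consideration.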